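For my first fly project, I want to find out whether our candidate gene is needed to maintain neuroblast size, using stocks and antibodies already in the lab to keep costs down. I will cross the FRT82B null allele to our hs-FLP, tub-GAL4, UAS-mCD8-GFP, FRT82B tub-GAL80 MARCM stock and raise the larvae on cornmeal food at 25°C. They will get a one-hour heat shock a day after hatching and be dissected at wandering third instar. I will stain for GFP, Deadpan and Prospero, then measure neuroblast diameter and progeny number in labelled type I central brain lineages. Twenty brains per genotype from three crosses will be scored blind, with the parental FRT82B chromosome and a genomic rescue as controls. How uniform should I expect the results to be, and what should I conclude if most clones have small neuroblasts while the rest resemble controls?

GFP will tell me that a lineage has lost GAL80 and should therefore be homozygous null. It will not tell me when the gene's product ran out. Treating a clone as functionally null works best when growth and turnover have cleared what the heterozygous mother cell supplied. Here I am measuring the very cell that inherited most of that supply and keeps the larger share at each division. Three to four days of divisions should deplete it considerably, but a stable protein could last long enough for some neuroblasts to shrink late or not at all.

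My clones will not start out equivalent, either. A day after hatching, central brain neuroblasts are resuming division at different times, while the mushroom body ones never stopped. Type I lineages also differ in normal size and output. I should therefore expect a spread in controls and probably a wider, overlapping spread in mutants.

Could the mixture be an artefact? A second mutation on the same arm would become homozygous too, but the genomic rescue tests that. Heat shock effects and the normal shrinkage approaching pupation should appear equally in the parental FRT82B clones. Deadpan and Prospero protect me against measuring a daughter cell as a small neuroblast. That leaves my opening assumption, that green means homozygous, untested. How many clones would I see if I induced none? One might guess almost zero, and only experimental evidence, so far limited, suggests otherwise: tub-GAL80 tends to fall silent in some central brain neuroblasts without any exchange. The resulting lineages are labelled but heterozygous, and can be common enough to mimic lingering protein. Neither their brightness nor their shape gives them away.

My plan will gain one cheap control, a set of sibling vials that skip the heat shock. I will count central brain neuroblast clones in every lobe, zeros included, and take the ratio of uninduced to induced averages as the approximate share of false clones. It may run high, since leaky FLP also makes real mutants.

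I will show all clones beside that estimate. Rescued shrinkage in most would establish that the gene is needed for normal size, and a normal minority near the background share would fit full penetrance. Only a clearly larger minority would call for a biological explanation.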